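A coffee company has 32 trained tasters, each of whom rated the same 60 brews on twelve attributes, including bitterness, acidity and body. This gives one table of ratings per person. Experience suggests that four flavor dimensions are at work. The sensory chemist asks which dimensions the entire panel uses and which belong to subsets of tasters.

Fit all the tables together with some loadings forced to be equal, and judge sharing by the fit you give up.

To see why, treat each rating as a weighted sum of impressions plus error. Universal impressions have weights C, while those peculiar to taster cluster k have weights Bₖ. Person i's standardized table is then Xᵢ ≈ Fᵢ[C, Bₖ]ᵀ. Individual PCAs would estimate C 32 times, each with different error. Their congruence often stays under .95 despite the most favorable rotation, so .89 hardly establishes different perception.

Assuming uncorrelated, unit-variance scores, least squares gives Fᵢ = √60·UVᵀ, where UDVᵀ is the singular value decomposition of Xᵢ[C, Bₖ]. Given the scores, regression over everyone gives C, and regression within clusters gives Bₖ. Alternate these updates, moving tasters to their best cluster, and repeat from multiple starting partitions.

Do this for zero through four common dimensions. A correct equality constraint discards little besides error, so retain as many as leave explained variance nearly intact. The model cannot describe correlation between universal and cluster-specific impressions.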